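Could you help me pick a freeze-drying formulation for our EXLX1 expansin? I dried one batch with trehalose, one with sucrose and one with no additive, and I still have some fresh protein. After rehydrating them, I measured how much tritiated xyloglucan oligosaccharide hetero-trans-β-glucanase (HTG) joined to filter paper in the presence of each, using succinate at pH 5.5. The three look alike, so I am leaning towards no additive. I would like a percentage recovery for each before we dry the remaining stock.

Hold off on drying the stock. HTG peaks at pH 5.5, but expansin barely stimulates it there, so intact and ruined batches can look identical.

1. Find the pH that reveals expansin. Compare fresh protein with buffer at pH 4.5, 5.5, 6 and 6.8, using the procedure below. Subtract inactive-HTG blanks and calculate R = expansin counts/buffer counts. Take the largest consistent R with counts well clear of background. Expect 4.5 to win, with smaller gains at 6 and 6.8.
2. Tune the succinate beforehand in a scaled-up mock reaction, because the sample's phosphate moves the pH.
3. In triplicate, moisten 20 mg of alkali-treated, washed paper with 20 µl of phosphate-buffered saline containing 400–800 ng of expansin, or none. Match the sugars across tubes.
4. Add 10 µl containing HTG, 1 kBq of tritiated oligosaccharide, 0.45 M sodium succinate and 0.1% bovine serum albumin (BSA). Never omit BSA. It apparently keeps HTG from being immobilised on paper, and without it even inactive protein might score as recovered activity.
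5. Seal and leave for 24 hours at 22°C, staying within HTG's linear range. Stop with 30% formic acid.
6. Wash in 6 M NaOH for 12 hours at 20°C, in 6 M NaOH for an hour at 100°C, and in running water overnight. Use alkali-resistant vessels and face protection. Scintillation-count the paper.
7. Verify that stimulation increases with dose, tolerates extra BSA and is lost with soluble xyloglucan in place of paper. Expansin alone should yield background.
8. Run a dilution series of fresh expansin alongside the dried batches, since the response may be curved. Recovery is 100 × equivalent fresh dose/dose added.

The evidence for this assay is thin, and it needs validating for stability testing. Check that known mixtures of fresh and inactivated expansin read correctly before choosing a formulation.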